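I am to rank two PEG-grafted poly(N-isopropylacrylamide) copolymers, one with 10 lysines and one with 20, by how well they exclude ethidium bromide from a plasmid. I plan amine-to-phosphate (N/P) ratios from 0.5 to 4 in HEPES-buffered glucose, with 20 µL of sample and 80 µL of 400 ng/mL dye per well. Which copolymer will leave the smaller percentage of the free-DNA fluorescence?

A quick ranking could credit a copolymer with tighter condensation when it merely lowers the background more. These materials can take about a quarter off the dye's fluorescence without DNA. If they do so in polyplex wells too, a dye-only blank hides some accessible DNA. Equal N/P also means different polymer concentrations here, so I cannot count on equal errors.

My plate therefore needs each copolymer with dye at every concentration, alongside dye alone and free plasmid with dye. For a matched correction, I take polyplex minus its own polymer blank and divide by free plasmid minus dye alone.

I expect both corrected curves to lie below a tenth of the free-DNA signal beyond roughly N/P 1.3. I will be comparing small remainders, and a modest background shift could reorder them. I can't assume that matched blanks are closer to the truth, so I'll call the ranking unresolved if it flips with the blank.

Unless the shifts are negligible against both the net free-plasmid signal and those remainders, I'll report matched-blank values for both copolymers.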